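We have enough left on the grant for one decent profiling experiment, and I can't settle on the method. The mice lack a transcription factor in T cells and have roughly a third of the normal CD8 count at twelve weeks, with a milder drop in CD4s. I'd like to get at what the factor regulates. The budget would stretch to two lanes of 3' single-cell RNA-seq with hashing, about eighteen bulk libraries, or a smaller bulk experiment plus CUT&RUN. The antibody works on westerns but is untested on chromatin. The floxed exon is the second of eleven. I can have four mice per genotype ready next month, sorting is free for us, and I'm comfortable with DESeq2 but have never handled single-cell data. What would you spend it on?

I'd buy the bulk libraries and run them on carefully sorted populations. That gives you good sensitivity and an analysis you already know. Sorting matters because lymphopenia pushes surviving T cells toward a memory phenotype, which would dominate a comparison of total CD8s. Those CD44-high cells may also have grown from rare cells that escaped deletion, and so still express your factor.

1. Run flow on thymus and spleen first to find where the loss begins. Before paying for libraries, check deletion by genomic PCR in mature thymocytes and in naïve and CD44-high cells of both lineages, and sequence only well-deleted populations.
2. Sort two populations from four mice per genotype, making sixteen libraries. I'd choose naïve CD8s (CD44-low, CD62L-high) and mature CD8 single-positive thymocytes (TCRβ-high, CD24-low). If your Cre acts after the thymus, substitute naïve CD4s for the thymocytes.
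3. Collect equal numbers, ideally 20,000 to 50,000, into lysis buffer. Match sexes and balance genotypes across sort days.
4. Prepare one low-input batch and sequence about 30 million read pairs each.
5. Check exon 2 coverage directly, because the remaining transcript may persist and make gene-level counts look normal.

Changes shared by both populations are your strongest candidates, although expression alone won't establish direct regulation. Compare them with motifs and any published binding data.

CUT&RUN becomes the better buy only if a cheap pilot shows clear signal that disappears in knockout cells with confirmed deletion, so cryopreserve spare cells for that. I'd choose single-cell only if flow shows populations too distorted to gate comparably.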